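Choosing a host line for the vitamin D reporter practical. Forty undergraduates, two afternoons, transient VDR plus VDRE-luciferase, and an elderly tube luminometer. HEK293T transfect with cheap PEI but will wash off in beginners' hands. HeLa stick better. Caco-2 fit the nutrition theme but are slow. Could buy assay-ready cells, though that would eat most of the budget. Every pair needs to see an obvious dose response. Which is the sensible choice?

Use HEK293T and design the washing out of the practical. They give the most light for the least money, which matters most with an old luminometer.

Seed poly-lysine-coated 24-well plates at about 75,000 cells per well and transfect them yourself the day before the class, using one master mix. Per well, try 400 ng reporter, 50 ng VDR and 50 ng RXRα with 1.5 µg PEI, in charcoal-stripped serum if you have it.

On the first afternoon, students add vehicle or 0.01, 0.1, 1, 10 and 100 nM calcitriol in duplicate, pipetting on top of the existing medium and keeping ethanol at 0.1%. The next afternoon, they gently remove the medium and add 100 µl lysis buffer without rinsing. Firefly alone is enough. Even so, 240 tubes at 30 seconds each take two hours, so stagger the pairs and have them add substrate just before each reading.

Rehearse once on the same instrument and freeze those lysates as spares for anyone who loses their cells.

HeLa are worth considering if the protocol must include washes, though they usually give less signal with PEI. I'd skip Caco-2 and the assay-ready cells. If your afternoons are a week apart, remove the medium after 24 hours and freeze the plates at −80 °C.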